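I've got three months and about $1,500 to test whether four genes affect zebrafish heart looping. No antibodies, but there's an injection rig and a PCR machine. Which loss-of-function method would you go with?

I'd make F0 CRISPR knockouts by injecting Cas9 protein with three or four guides per gene. You can score looping two days later, whereas stable lines would take too long and one morpholino per gene would swallow your budget before controls.

1. Design guides in CHOPCHOP or CRISPRscan against early shared exons or essential domains, and check for paralogues that could compensate.

2. Transcribe the guides from PCR-assembled T7 templates. Allow roughly $350 for oligos and primers, $450 for transcription and cleanup, $300 for Cas9 and $300 for sequencing. Synthetic guides are easier if you can get a good quote.

3. Mix about 5 µM Cas9 with a slight molar excess of one gene's pooled guides in 300 mM KCl. Warm for five minutes at 37°C and inject 1 nl at the early one-cell stage.

4. Aim for 50 scorable embryos per gene in each of three clutches. Include uninjected siblings and a separate tyrosinase group, which controls for injection damage and reports your efficiency through pigment loss.

5. Score blind at 48 hours from the ventral side as normal, reversed or unlooped. Brightfield is adequate, though a borrowed myl7:GFP line helps. Record oedema, heartbeat and delay separately, because sick embryos often loop poorly. Checking jogging at 26 to 30 hours helps identify left-right defects.

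6. Confirm cutting in a few embryos per gene by Sanger sequencing and ICE analysis, especially before believing a negative. Repeat any hit with the guides split into two independent pairs.

Allow three weeks for setup, five for screening and four for confirmation, and raise some injected fish as founders.

Check public expression data before ordering, since CRISPR leaves maternal RNA intact. If a strongly maternal gene comes up negative despite good editing, that is where a translation-blocking morpholino would be worth about $400. If a nearby lab already has mutant carriers for any of the four, incross those instead.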